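A zebrafish biologist would expect fatty liver to show best just after feeding. Yet cholesterol-fed larvae have consistently dark livers only after about two days of fasting, possibly because fat then arrives from other tissues. Scoring fed animals undercounts responders.

A mycologist might similarly prefer clean minimal medium for studying the Aspergillus enzyme Och1. There, mutant and parent look alike. The sugar chains that distinguish them appear in complex broth, probably through induced expression. In each case, the obvious condition omits whatever brings out the difference.

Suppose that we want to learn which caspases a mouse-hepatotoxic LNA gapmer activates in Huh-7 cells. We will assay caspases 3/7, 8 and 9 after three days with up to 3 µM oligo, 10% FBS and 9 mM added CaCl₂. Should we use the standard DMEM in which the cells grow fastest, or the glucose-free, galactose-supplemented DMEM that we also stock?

Here too, the obvious choice may omit what brings out the effect. Standard DMEM corresponds to the fed larva or minimal medium, although the mechanisms differ. Glucose permits glycolysis, which probably cushions cells against the gapmer's mitochondrial damage. Responses could shrink until we wrongly declared one caspase uninvolved.

Take the second medium, because death and caspase activation that are weak in glucose can become clear in galactose. Use 10 mM galactose with the planned serum and calcium, and pilot two to five days. Include a tolerated gapmer, check that untreated cultures remain healthy, and express each caspase signal relative to oligo-free cells in the same medium.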